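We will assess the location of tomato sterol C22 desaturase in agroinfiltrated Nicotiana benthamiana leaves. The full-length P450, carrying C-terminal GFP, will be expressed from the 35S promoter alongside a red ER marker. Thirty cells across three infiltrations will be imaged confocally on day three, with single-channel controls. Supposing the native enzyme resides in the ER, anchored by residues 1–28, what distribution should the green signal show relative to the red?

Let's start with what the tag does besides glow. GFP might impair catalysis or access to the sterol substrate, and we couldn't claim an active enzyme from these images. To change the location, though, it would have to mask or override the targeting information. Our anchor is in residues 1–28, emerges from the ribosome first and enters the membrane before GFP is even made. The tag ends up on the cytosolic side, beyond the catalytic domain, where it can fold normally. Substrate binding isn't what holds this protein in the ER, so even an inactive fusion should stay there.

Next we have the 35S promoter, which can crowd the membrane with protein. Together with GFP's weak tendency to dimerise, that can pull ER into sheets, whorls or bright clumps. We may see some in the brightest cells, but they would generally contain the red marker too, and moderately expressing cells should keep a normal network. Infiltration also wounds tissue and can add autofluorescence to that from chloroplasts, but those shapes look unlike ER, and we can image away from the syringe mark, with our single-channel controls checking bleed-through.

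So we should see green closely overlapping red in a polygonal network of cortical tubules and sheets, in strands crossing the vacuole, and in a ring around the nucleus, with the nuclear interior dark. The intensity ratio may vary locally, especially if the red marker is luminal, but the two should trace the same network.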